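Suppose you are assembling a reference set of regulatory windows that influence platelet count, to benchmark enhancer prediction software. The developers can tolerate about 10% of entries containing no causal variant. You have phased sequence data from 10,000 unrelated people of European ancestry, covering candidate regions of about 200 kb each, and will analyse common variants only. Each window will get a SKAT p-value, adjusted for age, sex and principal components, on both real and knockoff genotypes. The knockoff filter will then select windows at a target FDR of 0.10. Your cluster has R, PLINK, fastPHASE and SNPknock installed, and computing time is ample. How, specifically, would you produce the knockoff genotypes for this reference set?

The sample consists of unrelated Europeans, the variants are common, and phase is available. That suits a fastPHASE haplotype model, whose difficulties with relatives and rare alleles should matter little here. Principal components should handle most of the modest ancestry confounding.

The usual settings, however, suit genotyping arrays, with fairly sparse markers tested individually. Sequence data contain many nearly interchangeable variants, and these entries are windows. Knockoffs made variant by variant would be almost identical to the originals, sacrificing power. Making them exchangeable by whole windows relaxes that constraint and matches the claim being tested.

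Density also makes model fit important. SKAT tests each window marginally, so a null window inherits signal from a causal neighbour. Its knockoff must inherit that signal equally well. A model with only a dozen haplotype states may blur strong linkage, letting real null windows win too often and filling the benchmark with bystanders. With 20,000 haplotypes and ample computing, I can afford a much richer model. Heavy pruning would be a poor shortcut because it could discard causal variants.

I would fit fastPHASE to each entire region using the known phase and about 50 states, then run SNPknock's knockoffHaplotypes with groups matching nonoverlapping windows, their boundaries placed at weak linkage without consulting platelet counts. Summing each person's two knockoff haplotypes gives the genotypes. Identical SKAT procedures would supply differences in negative log p-values, pooled across regions for the knockoff+ threshold at 0.10. My one check would be to simulate traits from known causal variants in the real genotypes, withholding release unless the average share of selected windows lacking one is about 10% or less. I am fairly confident in this construction, but less sure that 50 states will suffice until that check passes. The target remains an expectation, conditional on the analysed variants, so an omitted rare causal variant could still lend signal to the wrong window.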